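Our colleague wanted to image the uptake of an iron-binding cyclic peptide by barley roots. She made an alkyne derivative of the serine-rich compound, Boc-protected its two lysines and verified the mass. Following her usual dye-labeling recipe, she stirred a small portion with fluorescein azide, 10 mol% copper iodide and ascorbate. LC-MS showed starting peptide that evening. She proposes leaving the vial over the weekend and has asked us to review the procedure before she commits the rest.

More time is unlikely to help if the catalyst is unavailable. The important detail is that this peptide binds iron. Known affinity for any transition metal is reason to include a copper ligand from the first experiment. Protecting the lysines leaves the serine hydroxyls and backbone amides close together, and with a tenfold excess of peptide over copper, they may capture enough metal to stop the reaction entirely.

We recommend restarting as follows.

1. Make an approximately 8 mM solution of protected peptide in DMF, add two equivalents of fluorescein azide, and keep it under argon.
2. Separately combine copper(I) iodide with 2,2′-bipyridine. Transfer this to the peptide and add sodium ascorbate. Loadings of 0.2, 0.2 and 0.4 equivalents, respectively, are sensible but unoptimized.
3. Analyze by LC-MS after two hours at room temperature. Raise the temperature to 60°C if little has reacted.
4. Establish that product exists. Its neutral mass equals alkyne plus azide. Inspect both singly and doubly charged ions, and confirm that the new peptide peak absorbs like fluorescein while the precursor diminishes.
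5. Isolate it on C18 using a 10–90% acetonitrile gradient in water with 0.1% TFA.
6. After checking acid tolerance on an aliquot, remove Boc with one part concentrated hydrochloric acid to three parts isopropanol for two hours at room temperature. Purify once more.

This advice rests on narrow evidence from a different peptide, copper capture has only been inferred, and other groups have had mixed results. She should check the diagnosis by reacting her azide with a simple alkyne under the original conditions in two vials, one spiked with peptide. If only the spiked vial suffers, trapping is likely. If neither works, she should examine her reagents and oxygen exclusion. Should bipyridine prove insufficient, she can screen a higher loading of the complex, THPTA or TBTA on a small scale.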